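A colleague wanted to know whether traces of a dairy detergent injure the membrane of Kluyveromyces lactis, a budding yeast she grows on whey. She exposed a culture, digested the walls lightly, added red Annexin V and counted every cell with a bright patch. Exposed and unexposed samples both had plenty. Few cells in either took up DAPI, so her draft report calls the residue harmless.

Add Calcofluor white after the Annexin V, and sort each patch by the chitin beneath it. A ring is a bud scar, where undamaged yeast can expose phosphatidylserine, so reject that patch. Keep patches on chitin spots, because wounds collect chitin too. Image whole cells, set aside lysed or uniformly stained ones, and compare the percentage with at least one patch outside scars.

Her present count could include a background of tens of percent. Subtracting the control would still miss new wounds on mothers that already stain. The evidence for scar staining is limited, so she should check whether patches in unexposed K. lactis sit mostly on rings.

The DAPI result does not clear the detergent either, since calcium-dependent repair appears to close most wounds before much dye enters. She should give undigested cells DAPI for 15 minutes with nothing, detergent, 20 mM EGTA, or both. High uptake only with both supports wounding and resealing, although EGTA may itself sensitize cells and so gives no exact rate.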